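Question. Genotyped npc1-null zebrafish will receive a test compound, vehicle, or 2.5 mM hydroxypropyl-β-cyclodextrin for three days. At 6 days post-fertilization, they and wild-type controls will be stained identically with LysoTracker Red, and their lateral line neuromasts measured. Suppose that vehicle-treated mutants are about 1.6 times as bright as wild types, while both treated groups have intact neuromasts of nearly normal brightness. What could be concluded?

Model answer. Brightness can mislead when all animals absorb a label and differ mainly in keeping it. At 3 days, npc1 mutants need about two hours of washout before their olfactory placodes stand out, and siblings picked too early can later imitate rescues.

That error depends on the stain being used to assign genotype. These larvae are confirmed mutants, and neuromast brightness at 6 days is a working readout, with both controls behaving as expected.

The ordinary reading therefore holds: the compound brings the mutants' neuromast signal close to normal. Since neuromasts touch the water directly, the conclusion applies to them, and doesn't establish benefit to internal organs.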